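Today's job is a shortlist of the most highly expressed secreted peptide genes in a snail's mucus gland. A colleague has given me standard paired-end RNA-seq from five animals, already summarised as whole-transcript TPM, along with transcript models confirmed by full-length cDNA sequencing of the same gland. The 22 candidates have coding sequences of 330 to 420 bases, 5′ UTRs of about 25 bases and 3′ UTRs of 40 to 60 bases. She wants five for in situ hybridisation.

Could these TPMs mislead me? That happens when a long 3′ UTR collects most of a gene's reads while its coding sequence gets few, making a scarce peptide look plentiful. I would then rank on coding depth. But these confirmed 3′ UTRs are at most 60 bases, and each transcript is mostly coding, so its TPM already reflects peptide-coding RNA. I'll average the existing values across the five animals, sort them, and send her the top five, labelled as a ranking of RNA expression.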